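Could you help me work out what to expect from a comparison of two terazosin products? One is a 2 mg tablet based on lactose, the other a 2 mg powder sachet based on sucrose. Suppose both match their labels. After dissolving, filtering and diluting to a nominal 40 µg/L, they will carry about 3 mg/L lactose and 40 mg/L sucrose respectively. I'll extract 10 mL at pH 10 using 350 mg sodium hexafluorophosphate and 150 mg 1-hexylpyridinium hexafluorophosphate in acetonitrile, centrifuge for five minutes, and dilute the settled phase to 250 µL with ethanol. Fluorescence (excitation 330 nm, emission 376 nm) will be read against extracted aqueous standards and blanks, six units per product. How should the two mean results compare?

The samples contain sugars that the aqueous standards lack, so any effect of sugar on extraction would not cancel in calibration. The most sensitive point is the settled phase, since much of the ionic liquid stays dissolved and a small solubility change could alter recovery. However, 40 mg/L sucrose is about 0.1 mM and 3 mg/L lactose about 0.01 mM, against roughly 200 mM sodium hexafluorophosphate. Appreciable changes in solubility, viscosity or density would need sugar at around percent levels, hundreds of times higher.

The sugars could also matter if they reached the cell and altered fluorescence. Both are very hydrophilic and remain overwhelmingly in the water, and neither absorbs appreciably at 330 or 376 nm. Background or quenching from the pyridinium phase should be shared by samples and extracted standards, because the sugars leave that phase essentially unchanged.

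The two means should therefore agree within unit variation and analytical scatter, each near 40 µg/L, corresponding to 2 mg per unit or about 100% of label, with standards and labels both expressed as terazosin base.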